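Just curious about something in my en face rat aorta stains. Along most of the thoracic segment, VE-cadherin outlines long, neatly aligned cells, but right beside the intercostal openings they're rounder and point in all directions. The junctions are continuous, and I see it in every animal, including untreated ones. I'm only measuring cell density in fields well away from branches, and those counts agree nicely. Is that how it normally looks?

Yes, that's how a normal aorta looks. Endothelial cells elongate and align where flow runs consistently in one direction, as it does along most of the thoracic segment. Around the intercostal openings, shear varies in strength and direction through each heartbeat, so the cells are rounder and less aligned. Continuous junctions and the same pattern in untreated animals fit that well.

Counting well away from branches is the right way to get comparable densities, so carry on as you are, and just state your exclusion distance in the methods.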